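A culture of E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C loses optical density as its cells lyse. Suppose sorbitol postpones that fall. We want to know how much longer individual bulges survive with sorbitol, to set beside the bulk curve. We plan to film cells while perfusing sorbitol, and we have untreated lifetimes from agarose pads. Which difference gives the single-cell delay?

Let P be the mean pad lifetime. Perfusion alone lengthens these bulges' average life, probably because some detach and persist without growing, so the untreated perfused mean is F = P + D, where D is the device's contribution.

Sorbitol adds S, giving T = P + D + S. Thus T − P wrongly includes D, whereas T − F = S.

Measure F with the same device, flow, cephalexin and medium switch, omitting only sorbitol. Try scoring detachment separately, since a free bulge's survival differs from its cell's. Set T − F beside the density curve.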